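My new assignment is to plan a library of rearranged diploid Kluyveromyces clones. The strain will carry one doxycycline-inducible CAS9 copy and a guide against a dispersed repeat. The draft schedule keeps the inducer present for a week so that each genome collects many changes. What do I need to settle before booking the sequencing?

I need to know whether the week buys anything. In hybrid diploid Saccharomyces with one galactose-inducible CAS9 aimed at Ty1 repeats, days of induction kill almost every cell. Most survivors lack CAS9, and they average about three alterations, as do cells pulsed for hours. My species and switch differ, so I can't borrow those numbers, but the same behavior would leave me a tiny library with no richer clones.

I'll divide one culture into untreated, pulsed and week-long portions, washing out the pulse after a few hours. Then I'll compare colony counts and run CAS9 PCR on about 20 week-long survivors.

If they are scarce and mostly negative, pulses are my first thing to try. I'll still sequence those survivors, scoring the CAS9-removing event separately and deriving no rate from them. If they are scarce but positive, I'll test whether they still cut and try pulses for better survival. If they are plentiful, I'll confirm cutting and sequence a few clones per portion. The week stays only if it adds alterations.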